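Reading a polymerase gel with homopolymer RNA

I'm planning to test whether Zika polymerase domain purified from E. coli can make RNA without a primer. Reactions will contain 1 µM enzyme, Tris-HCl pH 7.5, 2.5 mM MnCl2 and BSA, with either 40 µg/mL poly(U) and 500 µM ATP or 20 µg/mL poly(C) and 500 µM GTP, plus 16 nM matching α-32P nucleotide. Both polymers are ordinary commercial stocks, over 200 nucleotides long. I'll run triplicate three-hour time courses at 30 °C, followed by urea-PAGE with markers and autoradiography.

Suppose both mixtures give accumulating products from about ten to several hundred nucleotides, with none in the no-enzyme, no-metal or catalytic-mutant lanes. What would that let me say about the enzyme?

Incorporation of an α-labelled nucleotide shows that RNA has been made or extended, so reading it as primer-independent synthesis relies on distinguishing new chains from labelled template. Terminal addition is the main alternative, and the catalytic mutant would not exclude it because the same active site could be responsible. However, tailing a polymer of over 200 nucleotides gives products at least that long. It could contribute to the top of the lane, but cannot explain products of ten or a few dozen nucleotides. The same holds for fold-back priming, which these homopolymers cannot support without first acquiring a complementary tail.

Commercial polymers are less uniform than defined templates, so short fragments might serve as acceptors. Yet fragments of poly(U) or poly(C) cannot pair with their parent polymer as primers, and cleavage by metal ions or common RNase A-type contaminants leaves phosphorylated 3′ ends that cannot be extended. Explaining the whole ladder this way would require plentiful short 3′-hydroxyl fragments and efficient tailing in both mixtures. That is much less likely than ordinary initiation, which high purine nucleotide concentrations and manganese favour. The inactive mutant also argues strongly against a contaminating E. coli polymerase.

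The result would support the conclusion that the Zika polymerase domain initiates RNA synthesis without a primer and elongates the products on both poly(U) and poly(C), using its own metal-dependent active site. That conclusion applies to homopolymers in manganese, and does not establish initiation at the viral genome end or its efficiency in magnesium.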